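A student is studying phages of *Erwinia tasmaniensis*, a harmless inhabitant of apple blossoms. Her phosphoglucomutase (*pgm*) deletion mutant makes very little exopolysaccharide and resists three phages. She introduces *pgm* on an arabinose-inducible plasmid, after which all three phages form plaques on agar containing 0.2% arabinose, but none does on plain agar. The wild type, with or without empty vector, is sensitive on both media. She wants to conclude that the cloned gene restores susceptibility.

**Question 1. Do these plates establish her conclusion?**

No. Adding arabinose both switches on the gene and gives a sugar-metabolism mutant a new sugar. Either change could bring back infection. The wild type cannot distinguish them, even when it carries empty vector, because it has no defect for the sugar to suppress. For now, she should report that susceptibility returned in the plasmid-carrying mutant with arabinose and that an effect of arabinose itself has not been excluded.

**Question 2. Could she exclude that effect with a pathway map or an exopolysaccharide assay?**

No. A sugar can reverse resistance without any obvious route around the blocked enzyme. It can also do so while measured polysaccharide stays low, possibly because a little receptor suffices for plaques. The evidence for such rescue is narrow and qualitative, and it does not occur in every mutant, so she must test infection directly in hers.

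**Question 3. What should she do, and how should she read the outcome?**

She should plate the wild type, the empty-vector mutant and the complemented mutant side by side, with and without 0.2% arabinose. Each phage needs its own dilution series, since phages using the same polymer can respond differently. Efficiency of plating is the titer on the test strain divided by the wild-type titer on the same medium.

The empty-vector mutant on arabinose is read first. If it stays resistant while the complemented strain is sensitive, the gene gets the credit. If it recovers partly, the gene gets only the additional gain. If both are equally sensitive, she should repeat with the native promoter or a non-sugar inducer. Any uninduced rescue that the empty vector lacks also supports complementation, probably through promoter leakage.

Finally, she should test the plain mutant on galactose and other sugars, and control any glucose used for repression. Rescue by a sugar would mean that the resistance caused by the deletion depends on the medium.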